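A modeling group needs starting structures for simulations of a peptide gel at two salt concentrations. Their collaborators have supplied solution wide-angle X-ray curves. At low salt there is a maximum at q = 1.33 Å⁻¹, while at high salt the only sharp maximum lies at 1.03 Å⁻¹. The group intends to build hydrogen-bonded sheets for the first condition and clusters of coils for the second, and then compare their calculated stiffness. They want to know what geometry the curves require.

Start from the scattered amplitude, A(q) = Σ fⱼ exp(iq·rⱼ), where atom j has scattering factor fⱼ and position rⱼ. A peak appears when waves from successive lattice planes add in phase, so qd = 2π. The curves therefore give d = 4.7 and 6.1 Å.

Here d separates planes, and it need not equal the distance between neighbors. In a two-dimensional cell with strand repeat s and angle γ, the corresponding plane spacing is s sin γ. It equals s only at 90°. Contributions within a cell can also cancel. Oblique packing can thus preserve hydrogen-bonded strands while removing their usual reflection.

It follows that the high-salt curve does not require coils. Its 6.1 Å spacing could separate stacked sheets, despite being under the customary 8–12 Å.

Before building anything, obtain amide I spectra in D₂O without trifluoroacetate, under matching solution conditions and age, along with cryo-EM images. Given fibrils and a strong, narrow 1620 cm⁻¹ band, model repacked sheets. Otherwise, explore other structures. Treat 6.1 Å stacking as a hypothesis until aligned samples have been measured.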